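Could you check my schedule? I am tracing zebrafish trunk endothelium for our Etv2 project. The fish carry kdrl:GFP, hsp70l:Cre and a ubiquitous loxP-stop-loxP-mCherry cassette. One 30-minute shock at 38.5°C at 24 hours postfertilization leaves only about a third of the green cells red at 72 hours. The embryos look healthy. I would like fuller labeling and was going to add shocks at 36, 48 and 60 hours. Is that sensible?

Your heat shock promoter drives Cre, and recombination switches on only mCherry. Extra shocks can erase a response when they repeatedly induce a normally transient specification factor, as with Etv2 itself. Nothing in these fish overexpresses such a factor. Excision is permanent, so labeled cells stay labeled and each shock gives the remainder another chance.

Go ahead with the added shocks. Split a clutch into groups receiving one, two or four, all starting at 24 hours, and keep an unheated group to measure leaky recombination. Image every group at the same age, preferably around 96 hours, so that cells recombined at 60 hours have time to accumulate mCherry.

For each embryo, divide the number of red and green double-positive cells by the total number of green cells in a fixed stretch of trunk. Expect that fraction to rise and then level off. Make the usual checks for heat or Cre toxicity, and adopt the fewest shocks that give adequate coverage. The label will now reflect recombination across the whole heating period, so avoid assigning it to a single age.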